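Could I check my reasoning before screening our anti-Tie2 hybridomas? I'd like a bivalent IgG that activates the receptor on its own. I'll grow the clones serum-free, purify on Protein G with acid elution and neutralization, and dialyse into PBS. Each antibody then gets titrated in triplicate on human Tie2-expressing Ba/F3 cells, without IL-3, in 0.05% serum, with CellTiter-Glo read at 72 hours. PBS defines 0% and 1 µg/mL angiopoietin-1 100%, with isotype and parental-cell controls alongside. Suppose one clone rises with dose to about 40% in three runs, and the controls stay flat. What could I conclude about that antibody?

You could conclude that the preparation has Tie2-dependent agonist activity, but not yet that the bivalent IgG works on its own.

What gives me pause is the acid elution. It often leaves a few percent of an IgG aggregated, and dialysis retains those aggregates. Would so little matter? For a blocking antibody it rarely would, but Tie2 is activated by higher-order clustering, which multivalent aggregates do well and single IgGs often do poorly. At 10 µg/mL antibody, 2% aggregate is 200 ng/mL, within the range where angiopoietin-1 acts. That could plausibly give your whole 40%, rising with dose and repeating each run. The controls would stay flat either way, since aggregated isotype doesn't bind Tie2 and the parental cells lack it.

I'd put the hit through size-exclusion chromatography and promptly titrate the monomer peak beside the starting material, checking that it stays monomeric. If the monomer keeps its potency, you have your agonist. If activity disappears and returns with anti-IgG cross-linking, you have a binder that needs help to cluster the receptor.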